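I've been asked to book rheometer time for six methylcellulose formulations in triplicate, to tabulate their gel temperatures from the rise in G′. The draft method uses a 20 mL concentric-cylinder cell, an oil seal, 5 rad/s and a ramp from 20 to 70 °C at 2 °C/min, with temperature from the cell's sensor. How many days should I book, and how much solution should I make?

The whole timetable rests on a sensor standing in for a bulky sample during quick heating. Two objects that warm with different delays stay apart in temperature throughout a ramp, and replicates simply repeat the difference.

If our sensor trails the methylcellulose, that pushes all eighteen values down. If the liquid trails, or associates slowly, they go up. I could deliver a precise but biased table. Poly(N-isopropylacrylamide) can read low on fast cup-and-bob ramps, plausibly through sensor delay, but labs' findings conflict, and for my material it's only a suspicion.

I'll therefore book two pilot days first, and run one formulation at 0.2, 0.5, 1 and 2 °C/min. That takes four fresh fills, plus one for a thermocouple check, or 100 mL. The main booking will use a rate from the slow plateau, if I find one. Eighteen ramps need 30 hours at 0.5 °C/min or 75 at 0.2, before cleaning, and 60 mL per formulation.

The rise in G′ might also be pre-gel association. I'll reserve another fill and session per formulation for isothermal sweeps, and list a gel temperature only where tan δ is independent of frequency.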